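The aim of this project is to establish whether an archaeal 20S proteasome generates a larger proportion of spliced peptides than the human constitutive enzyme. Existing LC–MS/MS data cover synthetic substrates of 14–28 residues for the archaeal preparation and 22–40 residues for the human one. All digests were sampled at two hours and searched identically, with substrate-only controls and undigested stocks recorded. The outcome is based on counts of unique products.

Products that preserve a substrate terminus are spliced far more often than internal products, roughly half against an eighth. Because longer substrates yield proportionally more internal products, their overall share tends to be lower despite the additional possible pairings. A pooled comparison could thus favor the archaeal enzyme through length alone.

We will classify products as terminal when any constituent fragment includes the first or last substrate residue, listing ambiguous assignments separately. Each digest will be summarized as wT + (1 − w)I, where w is the terminal proportion and T and I are the terminal and internal spliced fractions. The primary comparison will use I, and the secondary will use T. Intervals will come from resampling whole substrates.

Before counting, we will exclude control products and junctions shared with defective precursors in the stocks, since cleaved impurities evade substrate-only controls. Key splices will require confirmation from an independent synthesis.

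The pattern may not transfer to archaea, so we will plot w, T and I against length. Any enzyme difference will remain provisional until reproduced on identical substrates.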